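An enzymologist shaking an enzyme with a solid carrier naturally assumes that activity missing from the liquid is now on the solid. But shaking with the carrier can also inactivate enzyme that stays dissolved, even when a carrier-free control is stable. Both losses get counted as binding.

A materials chemist may likewise take total iron as a measure of magnetic nanoparticles. Warm citric acid, added to stabilise them, can etch much of their iron into dissolved complexes or tiny fragments. The assay counts these too, inflating the particle mass.

In each case, the treatment itself feeds a second contribution into a total named after the first.

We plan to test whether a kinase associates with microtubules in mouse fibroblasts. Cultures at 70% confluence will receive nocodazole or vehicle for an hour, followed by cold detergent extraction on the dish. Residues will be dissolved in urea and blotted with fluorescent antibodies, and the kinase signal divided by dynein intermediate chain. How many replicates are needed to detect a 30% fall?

The calculation treats a whole residue as microtubules plus a fixed background. If treatment alters that background, as shaking and acid alter the totals above, every replicate inherits the same bias. Here the extra contributor is the nucleus, and it could enter through the denominator. Should dynein rise by half, an unchanged kinase would seem to fall by a third and be declared a binder.

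In human cells, nocodazole does raise residual dynein, dynactin, BICD2 and LIS1 while lowering tubulin, apparently because they move to the extraction-resistant nuclear envelope. Each band reports the net change across everything retained. For mouse fibroblasts this is a suspicion, so run a pilot before choosing a number. Drop dynein as the reference, load equal cell equivalents, and confirm loss of tubulin and MAP4. Image dynein and the kinase with and without drug, before and after extraction, paying attention to the nuclear rim. Then calculate replicates from the variation in kinase signal per cell equivalent.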